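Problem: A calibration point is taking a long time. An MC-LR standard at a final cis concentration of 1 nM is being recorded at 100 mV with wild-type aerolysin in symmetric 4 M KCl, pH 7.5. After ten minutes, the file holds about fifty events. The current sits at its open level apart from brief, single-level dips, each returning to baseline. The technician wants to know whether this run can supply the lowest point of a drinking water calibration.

Event frequency reflects concentration as long as the pore is free to receive molecules, so dilute standards give long waits. Low counts can also arise when excess microcystin keeps aerolysin occupied with stepped or uncleared blockades. That is a concern with micromolar MC-LR, or with MC-LY and MC-LW at around 50 nM. Here the pore reopens after every single-level dip, and the rate is close to the roughly 0.08 per second expected for 1 nM MC-LR. The run is sound and simply needs more time.

1. Leave the concentration and voltage as they are, and continue recording. Passing 500 events will take a little under two hours in total. Spread the collection over three or more pores.

2. Retain events lasting up to 10 seconds, and check occasionally that the baseline is steady.

3. Subtract blocked current from open current, divide by open current and multiply by 100. Fit the resulting blockades with a Gaussian, whose center should fall within 40–60% and agree with the other MC-LR standards. Fit the dwell times with an exponential.

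4. Fit the inter-event times with a separate exponential. The reciprocal of its time constant is the event frequency.

5. Record a blank for a comparable period, since even occasional background events matter at this level.

6. Plot frequency against concentration together with the remaining standards, up to about 50 nM, all measured under identical conditions. Include this point if it stands clearly above the blank.

If later work demands more sensitivity, 0.15 M KCl in cis against 4 M in trans increases the MC-LR rate roughly tenfold. That arrangement needs its own calibration, and its picomolar reach is supported only for MC-LR in buffer, so check it with spiked drinking water first. The present curve requires no such change.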